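When does a correct reading give the wrong amount?

Chemists attaching a sulfur-bearing molecule to a very thin chitosan film on gold may judge success by total surface sulfur. At high reagent concentrations, much of that sulfur sits on the metal, probably because the reagent displaces the film. The total exaggerates attachment to chitosan.

Microbiologists detect DNA:RNA hybrids with the antibody S9.6, which also binds double-stranded RNA left in their samples. A strong spot may therefore hold little hybrid, and selective enzyme digestion is needed to find out how much.

Both readings collect from two sources but carry the name of one.

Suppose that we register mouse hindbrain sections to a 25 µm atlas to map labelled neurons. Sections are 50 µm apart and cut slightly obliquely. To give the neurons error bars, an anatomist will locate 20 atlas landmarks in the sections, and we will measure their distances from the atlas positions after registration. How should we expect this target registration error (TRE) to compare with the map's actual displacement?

Match the parts before predicting.

| Reading | Credited to | Also includes |
|---|---|---|
| Surface sulfur | Grafted molecules | Sulfur on gold |
| Antibody spot | Hybrids | Double-stranded RNA |
| TRE | Misregistration | Misplaced marks |

Expect TRE to be larger, making the error bars too wide. Expert error can be several times the algorithm's, although evidence on the ratio is thin. No digest can remove it, and repeat marking misses mistakes that she makes every time. You need a known answer.

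Reslice the atlas at your usual angle and spacing, shift, rotate and warp the slices, and keep every transform. Have her mark this stack blind, and register it with unchanged settings. Report annotator error and algorithm error against the truth, along with their combined TRE. Treat the simulated algorithm error as optimistic, and label TRE from real brains as combined error.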